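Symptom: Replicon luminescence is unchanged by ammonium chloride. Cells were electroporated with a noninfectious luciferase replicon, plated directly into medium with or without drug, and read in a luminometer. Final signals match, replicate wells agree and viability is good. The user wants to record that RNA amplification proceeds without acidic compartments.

Possible cause: Every treated well received drug at plating. In an infection, exposure from the beginning can leave yield intact even though the same dose, introduced during rapid growth, strongly inhibits it. Replicates sharing a schedule share this blind spot. Evidence for the effect is narrow, so check your replicon directly.

Remedy: Chart untreated luminescence and RNA to find the exponential phase. Dose separate wells at plating, just ahead of that phase, in its middle, at its close and after it levels off. Keep neighboring additions close, since sensitivity may be brief. Pair each with a vehicle addition, sample at dosing and collect all endpoints together. Plot log10(treated/control) against dosing time.

Interpretation: A dip marks a sensitive period. Confirm it with bafilomycin and a vesicle pH probe, and check translation, which also affects luciferase. A flat plot supports independence from acidification only if the probe confirms neutralization. Replicons lacking capsid genes cannot answer questions about assembly.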